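A baseline that already does the treatment's job leaves little for the treatment to show. Today's reading had an example. Blood cells receive a drug that wakes dormant HIV, plus an antibody meant to kill infected cells. In some donors the drug alone lowers the later viral RNA readout, perhaps by exhausting responsive cells, so a useful antibody could look idle.

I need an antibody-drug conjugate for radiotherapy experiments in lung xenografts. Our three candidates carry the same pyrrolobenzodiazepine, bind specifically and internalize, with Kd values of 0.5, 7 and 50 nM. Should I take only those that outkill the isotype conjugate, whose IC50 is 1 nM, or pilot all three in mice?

My isotype, like that waking drug, lowers the readout unaided, probably through nonspecific uptake or free payload. At 1 nM, occupancy, C/(C + Kd), is about 2% for my weakest binder. Cells would be dying before it had engaged much target, and I would wrongly call it inactive.

The analogy only makes that negative inconclusive. It is a separate fact about conjugates that such a binder can match isotype in culture yet work best in tumors, probably because it penetrates further and clears more slowly.

So all three go forward on binding and internalization. I'll include the isotype, match molar doses and drug loading, and step down threefold until they separate. I'll measure circulating antibody for at least three weeks, watch regrowth for six to seven, and choose on tolerability and lasting control at low dose.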